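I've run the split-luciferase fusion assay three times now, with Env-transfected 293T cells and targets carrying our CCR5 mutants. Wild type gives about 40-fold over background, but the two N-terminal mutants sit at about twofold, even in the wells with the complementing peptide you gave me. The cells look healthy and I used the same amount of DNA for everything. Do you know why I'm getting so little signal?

Most likely the mutants aren't reaching the cell surface in sufficient amounts. Equal DNA doesn't guarantee equal expression, and the peptide can't rescue a receptor that isn't there. Your 40-fold wild-type signal shows that the Env and reporter work, and twofold without peptide is reasonable for these mutants, so the real puzzle is the missing rescue.

I'd work through the causes in this order:

- Surface expression may be low. Run flow cytometry on unpermeabilized targets with 2D7, which recognizes the second extracellular loop, since N-terminal antibodies may miss your mutants. If staining is weak, titrate the DNA or sort high expressers. Also check that cysteine 20 is intact, as it forms a structural disulfide.
- The peptide may be too dilute. Rescue can take 100 to 200 µM, so try 50 to 400 µM, added at cell mixing and left in throughout.
- Assembly may be too slow if you mix directly at 37°C. Truncated CCR5 appears to need hours to engage peptide-bound Env, which may inactivate first. Try two hours at about 27°C, then two at 37°C, with 200 µM peptide present from mixing onward. Check that no fusion occurs during the hold, and hold wild type at about 18°C. The gain depends on the Env and mutant, so compare with direct coculture.
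- The peptide may have lost sulfate, which happens with acid and heat. Use a fresh aliquot in neutral buffer and check its binding to gp120 with soluble CD4, or request negative-ion mass spectrometry.
- The combination may complement poorly. Some Envs barely use a detached N-terminus, and if your mutants are substitutions, the remaining tail could obstruct the peptide. Try another R5 Env, such as ADA or YU2, and a deletion of residues 2 to 17.

Do the staining first, because it takes an afternoon and separates expression from everything else. Then run the peptide titration with and without the hold, reading after two, four and six hours at 37°C to catch slow fusion. Include maraviroc at 1 to 2 µM to see whether the twofold signal depends on CCR5, and a wild-type DNA dilution series, topped up with empty vector, to see what signal to expect at the mutants' expression level.

If well-expressed mutants stay flat with verified peptide, the hold and a second Env, they probably can't be complemented this way, and I'd move to milder mutations, such as single tyrosine substitutions.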